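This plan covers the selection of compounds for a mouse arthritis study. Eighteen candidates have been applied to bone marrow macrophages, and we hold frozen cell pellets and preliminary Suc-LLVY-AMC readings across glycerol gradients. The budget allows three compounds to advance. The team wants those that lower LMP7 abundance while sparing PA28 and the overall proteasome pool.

Choose the three compounds from LMP7 and PA28 immunoblots of all eighteen treatments, without filtering on activity first. Ranking by cleavage could fail on both requirements. A compound that removes PA28α/β may look clean because the gradient signal hardly moves. One that removes LMP7 may be discarded because β5 fills the vacancy, and the literature is divided on whether activity then drops, persists or climbs. The source of that division is unresolved.

Calibration. Before ranking, run wild-type macrophages and knockouts for each protein in replicate. Outside results are inconsistent, and support for the PA28 behaviour is narrow, so establish what happens in this preparation. Base any activity limits on the gaps between genotypes relative to their scatter. Acute drug treatment may still produce smaller or different effects.

Fractionation. Break the pellets by freezing and thawing in low-salt buffer containing 10% glycerol, 2 mM ATP and about 1 mM MgCl2. Save some for blotting. Layer matched protein loads onto 20–40% glycerol gradients with ATP and magnesium, and centrifuge for 20 hours at 280,000 g.

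Activity. Incubate fractions at 37°C for 30 minutes with about 100 μM Suc-LLVY-AMC. Find the vehicle peak, likely around 31–33% glycerol. Total that region for each treatment and divide by the vehicle total.

Ranking. Probe each unfractionated lysate for LMP7 and PA28β, correcting for loading. Order compounds by LMP7 reduction, and exclude those that also reduce PA28β beyond replicate variation, however normal their peaks. When PA28β and the peak both fall clearly, flag a probable further defect.

Confirmation. Blot the leading candidates for core α-subunits to verify that the pool is preserved. Low activity with retained cores could reflect inhibition. Examine assembly on native gels with α4, Rpt6 and PA28β antibodies, and add a PA28α blot, since total PA28β can overlook failed docking or loss of its partner alone. Advance up to three of the highest-ranked compounds that pass.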